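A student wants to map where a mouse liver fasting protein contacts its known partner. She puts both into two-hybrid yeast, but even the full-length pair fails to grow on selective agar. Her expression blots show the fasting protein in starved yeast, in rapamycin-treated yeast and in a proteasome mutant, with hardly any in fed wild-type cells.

1. Why does the usual remedy, inhibiting the upstream kinase, fall short? Rapamycin can rescue this protein from nutrient-triggered destruction, but inhibiting TORC1 also suppresses the growth being scored.

2. What should she do first? She should inhibit the proteasome with agar containing 75 µM MG-132, 0.5% DMSO and 0.003% SDS for permeability. Her existing strain can then be scored against negative controls and inhibitor-free plates after three days at 30°C.

3. Would another failure exclude binding? No. These conditions are only lightly tested, so she must check by immunoblot that they restore the protein.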